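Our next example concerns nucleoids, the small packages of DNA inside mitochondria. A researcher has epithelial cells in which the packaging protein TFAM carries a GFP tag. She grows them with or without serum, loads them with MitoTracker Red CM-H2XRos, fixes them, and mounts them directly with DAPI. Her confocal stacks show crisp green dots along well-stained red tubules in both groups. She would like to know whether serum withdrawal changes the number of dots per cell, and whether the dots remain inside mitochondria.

The usual approach is to count and locate the dots in the same stained cells, and that has a flaw when the dots come from a proximity ligation assay. Loading this MitoTracker before fixation can lower the number of ligation spots detected. The effect is only thinly documented, but it is reason enough to count those spots without dye and stain parallel coverslips for location and mitochondrial content.

Now ask yourselves where her dots come from. They are GFP fluorescence from the protein itself. She used no antibody probes, ligation or amplification, so there is no ligation signal to lose. She can go ahead with her single set.

She should count dots through the whole cell, using the same imaging settings and threshold for both groups, and divide by the number of nuclei. She should judge overlap with the tubules in single planes, since flattening a stack can superimpose objects at different depths. And she should measure mitochondrial volume, because a cell with more mitochondria may simply hold more nucleoids.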